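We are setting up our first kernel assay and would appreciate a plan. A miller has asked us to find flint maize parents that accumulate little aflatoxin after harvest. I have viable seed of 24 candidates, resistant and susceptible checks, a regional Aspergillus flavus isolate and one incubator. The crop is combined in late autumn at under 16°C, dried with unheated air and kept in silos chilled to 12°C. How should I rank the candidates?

Most people would begin with a single screen at the customary 31°C, and that is the right choice for you. It falls short when grain gets hot at harvest or in storage, because kernel resistance can collapse around 35°C while the fungus remains productive. Parents for those conditions need retesting hot. Your grain comes in below 16°C, is dried without heat and is then chilled, so one temperature will do.

1. Select intact kernels and confirm that each lot germinates, since cracked or dead seed can make a good line look poor.
2. Put 10 g in each flask, adjust to 25% moisture, inoculate uniformly with your regional isolate and fit gas-permeable stoppers. Follow your laboratory's containment rules for the mould and for aflatoxin.
3. Incubate for five days at 31°C, with at least three replicates in each of two runs. Do not cool the incubator to imitate the silos, because even at 25°C toxin may be too low to distinguish the candidates.
4. Include both checks and some killed kernels in every run. The checks should separate clearly. Little toxin even in killed kernels suggests that something suppressed the fungus.
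5. Measure both aflatoxin B1 and sporulation, as neither is a dependable substitute for the other.
6. Analyse log-transformed values by candidate, allowing for run, and shortlist those with consistently low toxin.
7. Assay the shortlist separately with a shallow cut over the embryo. Combining damages some grain, and an advantage in intact kernels may not survive wounding.

Choose your parents from the 31°C ranking, using the spore and wound results to settle close decisions. This addresses the miller's question about harvested grain. Any claim about resistance in the standing crop would require field trials.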